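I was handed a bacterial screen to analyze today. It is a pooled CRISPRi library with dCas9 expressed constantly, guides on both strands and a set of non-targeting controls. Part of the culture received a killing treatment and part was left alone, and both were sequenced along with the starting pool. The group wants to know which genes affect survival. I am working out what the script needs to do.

Which guides will still be there to score? Strong, coding-strand guides against ribosomal genes probably dropped out before treatment. Their template-strand counterparts should remain, and for genes this dosage-sensitive, slight repression amounts to a partial loss-of-function allele.

I will therefore calculate log2(treated/untreated) separately by strand, against non-targeting controls only, and use labeled template-strand scores for essential genes lacking strong guides. Then I will plot those guides by function, expecting translation to shift toward tolerance. The evidence for that is narrow, so I want colony counts too. Flat scores will remain inconclusive.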